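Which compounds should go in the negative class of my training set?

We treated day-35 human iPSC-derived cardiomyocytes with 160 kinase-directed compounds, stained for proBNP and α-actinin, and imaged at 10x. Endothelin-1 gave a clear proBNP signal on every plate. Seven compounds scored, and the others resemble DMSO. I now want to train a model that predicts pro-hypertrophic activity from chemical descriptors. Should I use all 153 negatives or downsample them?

Best answer: You don't have negatives yet. In these cells, proBNP staining and 10x morphology can overlook compounds that induce NPPA or NPPB two- to fivefold, so your model could learn false labels.

Run qPCR for both genes on all 160 after 24 hours of serum-free, nontoxic treatment, ideally across four or five differentiations. Include vehicle, endothelin-1 and a moderate control, 10 nM bryostatin-1. Label a compound negative only if both controls respond and both genes' upper confidence limits fall below a cutoff based on vehicle variability. Retest uncertain compounds before training.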